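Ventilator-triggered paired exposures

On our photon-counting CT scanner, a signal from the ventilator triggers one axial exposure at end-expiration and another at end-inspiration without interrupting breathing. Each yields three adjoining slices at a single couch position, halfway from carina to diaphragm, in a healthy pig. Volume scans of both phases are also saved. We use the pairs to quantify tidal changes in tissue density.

The couch stays still between exposures while the lung moves, just as in continuous scanning.

1. Treat the raw fall as probably conservative. Inspiration imports tissue from nearer the hila, where pig lung is denser by approximately 3 HU/mm.
2. Measure the cranial slope g across the inspiratory slices, because not every laboratory finds it.
3. Register the volumes deformably to find caudal shift d, since masking grows with travel.
4. Subtract g × d from the inspiration-minus-expiration difference to restore the hidden fall. Check this unvalidated estimate against tissue tracked in the volumes.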